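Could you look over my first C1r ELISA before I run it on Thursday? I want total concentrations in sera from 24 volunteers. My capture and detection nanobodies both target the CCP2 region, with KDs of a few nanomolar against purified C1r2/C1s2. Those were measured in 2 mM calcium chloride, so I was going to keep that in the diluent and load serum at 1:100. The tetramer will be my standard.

Replace the calcium with 5 mM EDTA, or you may get a fine standard curve beside empty-looking sample wells. Your tetramer lacks C1q, whereas your volunteers' C1r is mostly inside complete C1, probably with its epitopes obscured. Chelation opens that complex. Simply omitting calcium and trusting the predicted dissociation at 1:100 is unreliable.

Use PBS with 0.5% BSA, 0.05% Tween-20 and the EDTA for both standards and sera. Start at 1:100 and dilute onward into the curve's range. Count 0.52 of the tetramer mass as C1r. Allow two hours at 37 °C for capture, then wash and add your detector.

Experience with this fix is slight, so try one serum first. Run it and purified C1r with and without EDTA, looking for an increase specific to serum. See whether more EDTA, or an hour in it at 4 °C beforehand, adds anything. Finally, make sure corrected dilutions agree, matched EDTA plasma reads similarly, and C1s and C1r-depleted serum stay at background. A recovered spike cannot replace those checks.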